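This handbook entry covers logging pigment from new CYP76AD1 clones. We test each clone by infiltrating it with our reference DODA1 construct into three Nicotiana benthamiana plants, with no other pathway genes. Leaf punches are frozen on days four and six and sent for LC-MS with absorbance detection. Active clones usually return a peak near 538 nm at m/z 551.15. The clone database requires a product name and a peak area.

1. Run both gomphrenin I and betanin standards with every batch, and name the product by retention time. These isomers share the reported mass and absorbance, so neither reading identifies them. Expect mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6 instead of betanin's position 5.

2. Verify that the standards separate, since a match is meaningless if they overlap. Our starting conditions are C18 and 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes.

3. Spike two portions of extract, one with each standard, because leaf material can shift retention. Accept the compound that increases the peak without producing a second one.

4. Include untreated leaf to reveal background, and leaf given an additional 5-O-glucosyltransferase to show where betanin made in the plant elutes.

5. Inspect every plant and both harvests before logging, because proportions vary and the expectation of gomphrenin I rests on sparse evidence. If either standard was missing, enter "betanidin glucoside, isomer unassigned."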